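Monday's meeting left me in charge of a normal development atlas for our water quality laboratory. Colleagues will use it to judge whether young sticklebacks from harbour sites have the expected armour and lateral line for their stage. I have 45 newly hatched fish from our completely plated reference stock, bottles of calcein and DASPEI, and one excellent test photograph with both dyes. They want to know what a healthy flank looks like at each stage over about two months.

My first thought was to photograph every fish with both dyes weekly. Calcein allows that, but DASPEI is reported to become unreliable on repeated use in the same stickleback. My atlas could then show too few neuromasts in older fish, and a damaged harbour fish might pass as normal. I might never notice, because each plate's original neuromast normally drops out of sight anyway. The test photograph only tells me that a first exposure works.

So every neuromast picture must come from a fish's only DASPEI bath.

I'll put nine fish in individual containers at one week old. They get 0.2% calcein for 10 minutes weekly, two washes and imaging under light anaesthesia, with no DASPEI. They provide the plate histories and tell me when to sample.

The other 36 make nine batches of four, spanning 6–7 mm hatchlings to complete armour. Each batch gets calcein, then 0.025% DASPEI for 15 minutes one or two days afterwards. I'll rinse, photograph and retire them. First I should try the FITC and Texas Red filters on our compound microscope.

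I'll note lengths but arrange the pages by plate count, since fish start plating at different sizes. In every segment, any calcified sliver counts as a plate, and neuromasts are absent, midline only or off the midline. Plate ridges or neighbouring neuromasts will mark that line, because it sits above the horizontal myoseptum near the pectoral fin.

Tabulating plates against neuromast pattern should show roughly one neuromast per segment initially, then bone around it, then additions above and below. I'll label this a composite sequence that says nothing about cause.

The restaining warning has no numbers behind it, and other laboratories' experience is mixed. To learn whether it holds here, I'll need extra fish restained for the entire two months, compared along the way with stage-matched siblings on their first exposure.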